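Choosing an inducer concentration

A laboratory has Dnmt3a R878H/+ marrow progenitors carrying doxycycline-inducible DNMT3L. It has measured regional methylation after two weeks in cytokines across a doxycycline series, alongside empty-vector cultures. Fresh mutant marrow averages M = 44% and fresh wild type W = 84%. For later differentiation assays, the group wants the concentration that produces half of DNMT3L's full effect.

Each reading combines starting methylation, recovery during culture and the transgene's effect. The middle term arises because these cells retain working DNMT3A, which cytokines probably keep plentiful.

If culture closes a fraction f of the gap, controls reach C = M + f(W − M). If induction closes a fraction r of the remainder, T = C + r(W − C). With a plateau near wild type, half effect therefore lies at T = (C + W)/2.

Interpolate the concentration there, using measured empty-vector C, since f is poorly known. Were f 0.5, the target would be 74%, and the obvious midpoint, 64%, would require no DNMT3L at all.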